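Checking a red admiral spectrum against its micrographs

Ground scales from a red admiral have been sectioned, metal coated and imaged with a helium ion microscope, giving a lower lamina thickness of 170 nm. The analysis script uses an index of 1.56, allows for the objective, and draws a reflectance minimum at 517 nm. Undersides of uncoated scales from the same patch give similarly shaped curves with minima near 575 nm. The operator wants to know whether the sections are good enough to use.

**Likely explanation:** This 58 nm difference does not by itself indicate bad sections. Lamina troughs and peaks commonly appear 40–80 nm redward of calculation, mimicking 20–25 nm of additional thickness. The mechanism remains unidentified.

**What will not help:** Correcting a 5° tilt recovers only about 1 nm of thickness. Subtracting the coating or adding more oblique light pushes the curves further apart. Forcing agreement takes an unrealistic index of around 1.75.

**Action:** Keep the sections, provided you have at least twelve edge-on readings from three ground scales. Add 40–80 nm to the calculated minimum and report about 555–595 nm, which includes the observation. The shift has not been found uniformly across labs, so confirm yours with matched sections and spectra at several thicknesses. Fit an offset in wavelength or in thickness, never both together, and validate it on independent specimens.

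**When to look further:** Investigate if curve shapes disagree or offsets vary unpredictably. Check for thickness gradients, and use index-matched oil to reveal pigment. Do not assume the correction extends to multilayers or reflecting ridges.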